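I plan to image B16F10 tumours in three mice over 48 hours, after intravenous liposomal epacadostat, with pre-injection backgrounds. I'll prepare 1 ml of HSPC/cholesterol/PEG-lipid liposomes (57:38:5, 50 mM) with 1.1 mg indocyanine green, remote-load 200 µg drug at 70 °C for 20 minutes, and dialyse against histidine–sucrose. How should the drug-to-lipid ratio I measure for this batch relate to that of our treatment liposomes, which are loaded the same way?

It should be about the same, with a ceiling of roughly 0.009 mol of drug per mol of lipid if everything loads. You have 50 µmol of lipid, and 200 µg of epacadostat is about 0.46 µmol.

The only difference between the batches is the indocyanine green, which does associate with membranes, so could it crowd out the drug or make the vesicles leaky? Your 1.1 mg is about 1.4 µmol, or just under 3 mol% of the lipid, even if all of it enters the bilayer. To lower loading appreciably, it would have to compete for limited space or dissipate the loading gradient. Remote loading collects drug mainly in the aqueous core, though, and at about one drug molecule per hundred lipids you are asking little of that gradient. Saturated HSPC with 38% cholesterol also makes a tight membrane that should accommodate a few percent of dye.

So I'd load and dialyse as planned, and expect the measured ratio to match your treatment liposomes within ordinary batch variation.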